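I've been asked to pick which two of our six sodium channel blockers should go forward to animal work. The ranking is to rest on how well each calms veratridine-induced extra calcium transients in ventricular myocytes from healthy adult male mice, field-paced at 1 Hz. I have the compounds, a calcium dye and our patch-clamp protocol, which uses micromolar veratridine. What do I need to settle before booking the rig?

My ranking depends on the cells being rescuable, so the veratridine dose comes first. In intact mouse myocytes paced like this, just 20 nmol/L produces unpaced transients within minutes. Higher doses appear to overload cells with calcium irreversibly, though where that begins isn't established. If I copy the patch-clamp dose, six useful compounds could all look useless.

Before considering that dose, I'll compare it with 20 nmol/L and vehicle in a few separate cells from the same isolations, for the full protocol length. I'll count unpaced events and hypercontracted cells, looking for sustained events above vehicle in cells that survive.

For the ranking, I need cells with regular baselines and no extra peaks. Each goes through baseline, veratridine, then veratridine plus compound, with over two minutes of superfusion per treatment. I'll image at 20 Hz and count off-stimulus peaks in the last 50 seconds. Then I'll withdraw the compound, leaving veratridine on, to see whether the events come back.

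I'll book the rig with 20 nmol/L as my starting dose.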